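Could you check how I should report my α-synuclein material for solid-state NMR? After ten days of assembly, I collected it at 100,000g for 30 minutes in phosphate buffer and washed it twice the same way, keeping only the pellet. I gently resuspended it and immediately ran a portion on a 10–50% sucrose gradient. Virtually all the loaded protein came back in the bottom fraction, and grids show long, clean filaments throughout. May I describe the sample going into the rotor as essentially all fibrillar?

Reading the bottom fraction as fibril is standard practice, and its weakness is that dense oligomers can travel equally far. This matters when a complete aggregation reaction goes onto the gradient with its soluble species still present. Your sample, though, is a twice-washed pellet. The oligomers that cause the confusion remain in the supernatant under your collection conditions, so any that formed were discarded. You can use the ordinary reading.

1. Correct each gel measurement for the volume of its fraction.
2. Divide the amount at the bottom by the total recovered and multiply by 100 to obtain the fibril percentage.
3. State recovery relative to the load, and include representative micrographs to show that the sedimented material is filamentous.
4. Pack the rotor as planned. Another clearing spin would merely repeat your washes.

Your proposed description is justified within the detection limit of the gel. Make clear that it refers to the washed preparation, since this gradient says nothing about what proportion of the starting protein became fibrils.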